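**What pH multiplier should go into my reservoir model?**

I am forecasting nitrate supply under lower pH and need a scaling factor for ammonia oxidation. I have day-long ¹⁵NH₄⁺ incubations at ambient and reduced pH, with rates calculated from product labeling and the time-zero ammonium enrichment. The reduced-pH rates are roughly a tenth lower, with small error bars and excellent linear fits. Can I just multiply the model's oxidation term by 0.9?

**Best answer:** Taking that ratio is customary, but it assumes regenerated ammonium diluted your tracer equally in both treatments. Unequal dilution could create your entire effect while leaving error bars small and fits straight. Your forecast would inherit the artifact.

If you saved filtrates, measure ammonium's ¹⁵N fraction through time and multiply each rate by (initial fraction / time-averaged fraction) before taking the ratio. Otherwise, repeat with parallel ¹⁵NO₂⁻ bottles, where gross unlabeled nitrite production measures oxidation independently. No general correction factor is established, so meanwhile run both 0.9 and 1.0 as unconfirmed scenarios.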